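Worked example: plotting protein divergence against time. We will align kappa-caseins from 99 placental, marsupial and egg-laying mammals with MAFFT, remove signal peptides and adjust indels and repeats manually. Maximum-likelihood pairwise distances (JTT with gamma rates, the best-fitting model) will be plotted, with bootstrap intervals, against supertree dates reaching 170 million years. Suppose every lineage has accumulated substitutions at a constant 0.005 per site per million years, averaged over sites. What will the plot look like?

Let's set the scale first. Both lineages change after a split, so pairwise distance grows by 0.01 substitutions per site per million years. That gives 0.2 at 20 million years, 0.9 at 90 and 1.7 at 170.

Does saturation bend the plot? Raw differences would flatten, reaching roughly 60–70% at the deepest split with moderate rate variation. But we are plotting maximum-likelihood distances, which correct for repeated substitutions and for fast and slow sites. That correction fails as differences approach the random ceiling of about 94%, and we are well short of it. With roughly 160 residues, we retain around 50–60 identities, giving a standard error of roughly 0.25–0.3 on a distance of 1.7.

Could alignment distort the deep end? At 30–40% identity, repeats and indels may be locally misaligned, trimming some distances. A plateau would require losing about half the deepest distance, which is unlikely with 99 sequences guiding a curated alignment.

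We should see an approximately straight line through the origin, with a slope near 0.01 per million years, reaching about 1.7 at 170 million years. Points will stack vertically at shared split dates, and bootstrap intervals will widen with age, without a systematic plateau.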